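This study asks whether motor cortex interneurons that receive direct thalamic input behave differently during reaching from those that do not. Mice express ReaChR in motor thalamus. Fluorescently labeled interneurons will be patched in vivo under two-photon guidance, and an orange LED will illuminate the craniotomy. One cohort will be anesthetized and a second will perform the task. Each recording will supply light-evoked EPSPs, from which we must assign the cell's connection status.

We will calibrate a latency criterion in the anesthetized cohort using tetrodotoxin (TTX) alone. Slice protocols add 4-aminopyridine (4-AP) to restore release, but under strong illumination in vivo, direct EPSPs persist without this convulsant while indirect EPSPs are eliminated.

**Baseline.** We will measure amplitude and onset for single 2 ms pulses and short trains. Power at the surface will be about 20 mW across 400 µm, since weaker light can make direct responses late.

**Blockade.** We will apply 1 mM TTX topically. This is roughly a thousand times the bath concentration, but less might leave deep neurons firing and make indirect input appear direct. Cells will enter the calibration only after current injection stops evoking spikes.

**Assignment.** Stimuli will be repeated unchanged. Cells retaining an EPSP will be labeled connected, and the rest will be labeled as having no detectable direct input.

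**Controls.** In a subset, we will then apply 20 mM NBQX and 30 mM AP5 to the surface, which should abolish a synaptic response. Histology will check for cortical cell bodies expressing ReaChR.

**Cutoff.** Using approximately 15 cells, we will select the pre-drug latency that best distinguishes the groups. We expect direct onsets within about 5 ms. Substantial overlap will require continued TTX testing.

**Task cohort.** If separation is good, cells recorded during reaching will be assigned by latency alone under matching illumination. Where feasible, we will check that the procedure recovers an established connectivity pattern.

**Limits.** Support for this approach is confined to a few pathways in mouse motor cortex. The minimum TTX dose is unknown, and weak connections may go undetected. We will recalibrate for deeper targets, dimmer light or lower expression. Should a known direct input fail in TTX, we will examine illumination and expression before considering 4-AP.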